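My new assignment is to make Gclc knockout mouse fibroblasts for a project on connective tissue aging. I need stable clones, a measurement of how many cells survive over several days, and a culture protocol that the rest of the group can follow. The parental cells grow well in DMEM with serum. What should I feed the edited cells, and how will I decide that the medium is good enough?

The obvious first move is vitamin E, since GPX4 needs glutathione to hold off ferroptosis. But I can't assume that will be enough. In cultured human pancreatic cancer cells, GCLC loss causes a partly caspase-dependent death that vitamin E doesn't prevent, whereas reduced glutathione plus β-mercaptoethanol largely does. Results differ between labs, and I should treat the death route in mouse fibroblasts as open.

First, I'll avoid staking the whole sort on one medium. The first thing to try is DMEM with 7.5% FBS, 3 mM reduced glutathione freshly dissolved in water, and 100 µM β-mercaptoethanol. I'll sort single cells 24 hours after transfection, putting some plates in that recipe and others in the recipe plus vitamin E, at 37 °C and 5% CO2.

Second, I'll verify clones by immunoblotting and sequencing, including the slow growers.

Third, I'll find out what keeps them alive. I'll wash the cells and divide them among no supplement, glutathione plus β-mercaptoethanol, and 10 µM vitamin E alone, then measure propidium iodide staining after 72–96 hours. I need a ferroptosis-positive control, such as an xCT knockout, or a failed rescue might just mean bad vitamin E. If the vitamin does rescue my fibroblasts, I'll confirm lipid peroxidation with BODIPY C11 and include ferroptosis protection. If neither treatment helps, I'll screen further media.

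Fourth, I'll test colony formation, because a few days of growth can mislead. Glutathione alone carries pancreatic knockouts through four days yet gives almost no colonies. I'll plate 1,000–3,000 cells per 60 mm dish and stain with 5% Giemsa on days 10 and 17.

My working expectation is that a medium containing the two supplements will give colonies. I'll order both today, sort into the two media, and write the group's protocol around the simplest one that supports colonies of verified knockouts.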